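Ethidium exclusion is meant to show how well a polymer wraps DNA: the less dye gets in, the weaker the glow. Some polymers, however, dim the dye directly, and so earn credit for wrapping they haven't done. Any additive that acts on the detection system can be misread in this way.

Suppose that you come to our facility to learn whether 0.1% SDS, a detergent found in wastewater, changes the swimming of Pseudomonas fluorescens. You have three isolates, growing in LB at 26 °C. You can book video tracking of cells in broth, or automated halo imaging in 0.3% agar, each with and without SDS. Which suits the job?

In halo imaging, the gel belongs to the detection system, just as the dye does. Bile salts can soften 0.3% agar even at 0.1%, probably enlarging halos without making cells more motile. This doesn't show that SDS does likewise, but if it does, you could report a stimulation that isn't there.

We recommend tracking. Keep SDS in the treated broth while filming, and compare speed and motile fraction. Moving pre-exposed cells to detergent-free plates also avoids the gel problem, but can miss effects that need continued exposure. If you want SDS plates too, first compare bead sinking in uninoculated gels at 26 °C, and adjust the agar if firmness differs.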